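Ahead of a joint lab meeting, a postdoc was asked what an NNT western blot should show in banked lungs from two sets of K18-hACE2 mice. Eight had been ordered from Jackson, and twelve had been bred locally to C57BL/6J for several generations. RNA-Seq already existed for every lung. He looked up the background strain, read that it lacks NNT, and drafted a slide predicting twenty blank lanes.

The slide describes pure C57BL/6J, which these mice may not be. The line's founders were part SJL/J, a strain with intact Nnt. All eight purchased mice could be carriers, and local backcrossing does not guarantee that the other twelve are alike. Until each is genotyped, a band is as defensible an outcome as a blank.

His existing reads can answer this, although gene-level counts cannot. He should pull exon 2 and exon 9 from a full-length transcript, verify that the second sits in the deleted region, and run BBDuk on each animal's raw reads with exact 31-base matching, counting pairs once.

Where both exons are well supported, he should predict full-length NNT. Where exon 2 is plentiful and exon 9 is missing, he should predict none, provided the depth is adequate. To check, he can scale the exon 2 count by the exon 9 to exon 2 ratio from comparable carriers and halve it, looking for a value well over five. Anything weaker needs PCR for both alleles. The revised slide should give twenty individual predictions.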